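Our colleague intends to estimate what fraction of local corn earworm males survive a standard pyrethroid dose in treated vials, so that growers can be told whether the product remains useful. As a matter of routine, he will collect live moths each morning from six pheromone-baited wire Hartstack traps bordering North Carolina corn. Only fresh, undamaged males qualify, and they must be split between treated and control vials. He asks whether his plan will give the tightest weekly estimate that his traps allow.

A pheromone trap's catch depends on how it looks as well as how it smells, even at night. Beside North Carolina corn, bare cones take fewer earworm males than white-wrapped ones, so his plan means fewer vials and a looser survival estimate.

He should cover two traps in white cheesecloth and two in yellow, enclosing both cone and collector, and leave two bare. The cloth should be dyed, fixed and washed without detergent. He should then arrange two blocks, with one of each type 20 m apart, rotate positions nightly for six nights, swap the lures around, and compare each type's fraction of the nightly catch.

Is wrapping certain to fill his vials? No. White can bring about 1.4, 1.8 or five times the catch, and those differences remain unexplained, so he can't bank on the top figure. Nor is it known to help when few moths are flying.

He should plan for a modest increase, switch to a wrap that reliably outcatches his bare traps, and stay with bare wire if neither does.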